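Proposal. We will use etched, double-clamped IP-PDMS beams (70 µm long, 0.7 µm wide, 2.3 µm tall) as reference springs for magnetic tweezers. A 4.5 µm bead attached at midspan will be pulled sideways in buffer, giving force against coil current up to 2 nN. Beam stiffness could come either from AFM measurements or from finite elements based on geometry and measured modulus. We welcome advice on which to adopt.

Review. Some readers will question treating the bead as a point load, but it is small enough, since even a 20 µm contact alters deflection by only about 5%.

My concern is whether geometry and modulus fully describe a slim member secured at each end. It may also be under tension, which stiffens it and can vary with whatever surrounds it. In a reference standard, that omission passes into every later measurement.

These beams, possibly because they shrink between their supports, are three or more times stiffer in liquid than finite elements without prestress predict, and about eight times stiffer than the simple bending formula gives. The simulation would have you record a 1.5 nN pull as 0.5 nN or less.

Adopt the AFM, and specify that it will be done in buffer. Merely submerging these beams cuts their stiffness about sixfold, so a measurement in air would exchange an underestimate for an overestimate. Warming and a couple of days in medium make little further difference. Mount the substrate at 90° to push along the bead's direction of travel, use a calibrated tipless cantilever within threefold of 0.002 N/m, and compare slow midspan curves with curves on rigid substrate. State that the wet result will stand unadjusted even if the simulation disagrees.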